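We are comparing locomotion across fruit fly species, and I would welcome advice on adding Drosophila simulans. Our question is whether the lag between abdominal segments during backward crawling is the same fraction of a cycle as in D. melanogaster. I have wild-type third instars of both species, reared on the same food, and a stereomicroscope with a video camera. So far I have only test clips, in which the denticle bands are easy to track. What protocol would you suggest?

Build the protocol around a dental floss tie that stays on the thorax. In melanogaster third instars, this induces bouts of 3–10 backward waves, enough to estimate phase. Free larvae rarely manage more than two in succession, a poke is fleeting, and anything glued to wet cuticle may fall off. I cannot promise that simulans responds alike, and even for melanogaster the handling is loosely specified, so first check that a few tied larvae of each species give sustained bouts.

1. Pull a single filament from multistrand floss and form an open overhand knot.
2. Rinse and blot the larva, then guide the loop over its head under the microscope. Seat it in front of the first abdominal denticle band.
3. Close it until the body is indented but uncut, and clip the ends. Aim for a similar indentation in both species. Snug it up if it slides or no backward bouts appear. If waves cease altogether, use less tension on another larva.
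4. Transfer the animal, still tied, to a dish thinly coated with 0.8% agarose, and turn the dish over.
5. Wait 30 seconds, then capture 1–2 minutes at 30 frames per second.
6. Retain straight bouts containing at least three waves. Look closely, since backward waves are often uneven between left and right.
7. Measure A1–A7 from band to band. At A7's dominant frequency f, calculate each segment's multitaper coherence with A7 and confirm that it is significant.
8. Divide each unwrapped phase in degrees by 360f, and regress these delays on segment number. Multiply the slope's magnitude by f to obtain the fraction of a cycle per segment.

For melanogaster, that fraction should be near one tenth, which gives you a check on your technique. Compare the species using one value per larva, and present the result as coordination during constriction-induced crawling. It will not tell you about thoracic movement, or how often or how fast either species reverses naturally.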